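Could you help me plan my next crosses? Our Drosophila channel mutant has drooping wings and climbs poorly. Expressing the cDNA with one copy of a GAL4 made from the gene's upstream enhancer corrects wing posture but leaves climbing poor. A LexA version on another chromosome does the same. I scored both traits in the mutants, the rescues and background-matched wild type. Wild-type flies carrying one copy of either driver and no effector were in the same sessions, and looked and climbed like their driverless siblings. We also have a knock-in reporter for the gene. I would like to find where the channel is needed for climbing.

Split rescues like yours arise when a driver supplies a gene in the right cells, at the right time and dose, for only one of its jobs. They can also arise when an enhancer fragment taken from that gene disrupts one trait itself, hiding its rescue. Agreement between GAL4 and LexA cannot separate these explanations, because both carry the fragment. If the drivers alone impaired climbing, you would need a rescue with an unrelated enhancer before proposing missing cells.

Your flies carrying either driver alone climb normally, however, at the copy number used for rescue. That is the relevant control, scored on the relevant trait. Keep your drivers and proceed with ordinary mapping.

1. Compare the GAL4 pattern with the knock-in reporter in brain, nerve cord, sensory organs and muscle. Cells that express the gene but lack GAL4 are your leading candidates, so spend most of your effort here.

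2. Express the same cDNA in mutants with a broad driver covering the native pattern. Restored climbing shows that this isoform can do the job.

3. Try narrower drivers for the missed populations, both separately and together with your present GAL4, since climbing may need the channel in several places. Include driver-only and effector-only controls in a matched background.

4. Knock the gene down in otherwise normal flies with whichever driver rescues. Full rescue together with a climbing defect on knockdown supports action in those cells. Use the reporter to establish which of them express the channel.

5. If wider coverage does not help, vary the dose, check whether expression starts early enough, and try other isoforms. Also test the mutation over a deficiency or an independent allele, in case the poor climbing comes from something else in the stock.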